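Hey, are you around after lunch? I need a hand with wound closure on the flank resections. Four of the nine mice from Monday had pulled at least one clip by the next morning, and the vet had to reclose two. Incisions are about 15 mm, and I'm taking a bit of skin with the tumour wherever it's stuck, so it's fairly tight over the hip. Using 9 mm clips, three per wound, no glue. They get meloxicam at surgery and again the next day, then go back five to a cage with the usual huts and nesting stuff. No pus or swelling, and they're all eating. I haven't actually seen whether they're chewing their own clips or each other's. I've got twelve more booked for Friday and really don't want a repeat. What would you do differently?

I can't be there in person, but my best bet is tension over the hip, so I'd take the load off the clips. Spare what skin you safely can, bluntly undermine 5 to 10 mm around the wound, and close along whichever direction is slackest. Place two or three buried 5-0 or 6-0 absorbable sutures, then 7 mm clips about 4 mm apart with the edges everted. Flex the hind leg before waking each mouse. If the wound gapes or blanches, undermine further.

Pain is my next suspect, since meloxicam can wear off overnight in mice. Ask the vet about local bupivacaine plus buprenorphine, with analgesia continuing for 48 to 72 hours.

Snagging or cage mates could also contribute. Swap the huts for soft paper nesting for a few days, put food on the floor, and house them in familiar twos or threes. Watch for 20 minutes after recovery and again that evening. Clips torn through the edge suggest tension, while nibbled edges suggest chewing.

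Agree the changes with the vet before Friday, including interrupted 5-0 nylon as a fallback where clips won't sit well. If you implant more mice, go further forward on the flank, where there's spare skin.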